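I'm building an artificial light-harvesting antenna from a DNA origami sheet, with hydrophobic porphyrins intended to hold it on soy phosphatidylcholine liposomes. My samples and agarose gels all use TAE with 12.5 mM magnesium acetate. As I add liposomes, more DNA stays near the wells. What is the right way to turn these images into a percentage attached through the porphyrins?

Magnesium ions can bind DNA to phosphatidylcholine without any hydrophobic anchor, and sheets held that way are retarded just like anchored ones. Your images therefore cannot isolate the porphyrins' contribution.

You need a new run in which the sheets, liposomes, agarose and electrophoresis buffer are all free of magnesium. Simply salting the mixture may fail, because sodium escapes from the wells and magnesium from the surrounding buffer can restore adsorption.

Filter-exchange the sheets into 500 mM NaCl with 50 mM HEPES at pH 7.6, using five washes on a 100 kDa membrane. That much sodium can maintain the fold, but look by AFM. Prepare liposomes in matching buffer, titrate up to 500 µM lipid, and allow about an hour. Separate on ice-cooled 1.5% agarose in 0.5× TAE at 65 V for 90 minutes. Your percentage is 100 × (1 − I/I₀), where I₀ is the free band without liposomes and I is the band with them.

This has not worked equally well in every lab, and your lipid needs validating. Check that porphyrin-free sheets migrate normally at the top concentration.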